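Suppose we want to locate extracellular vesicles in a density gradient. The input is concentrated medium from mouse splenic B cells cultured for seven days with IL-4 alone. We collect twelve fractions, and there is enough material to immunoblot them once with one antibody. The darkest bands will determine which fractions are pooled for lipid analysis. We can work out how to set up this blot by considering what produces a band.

Probe the fractions for CD9. To see why, write signal ≈ vesicles loaded × average marker per vesicle × detection efficiency. A blank indicates few vesicles only when the last two factors are adequate. Marker content depends on stimulation: CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. Under IL-4 alone, both can fall below detection, hiding even the richest fraction, while CD9 stays detectable. Therefore pool fractions where CD9 exceeds a matched cell-free medium control. Because the supporting evidence is slight, first confirm CD9 in the input.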